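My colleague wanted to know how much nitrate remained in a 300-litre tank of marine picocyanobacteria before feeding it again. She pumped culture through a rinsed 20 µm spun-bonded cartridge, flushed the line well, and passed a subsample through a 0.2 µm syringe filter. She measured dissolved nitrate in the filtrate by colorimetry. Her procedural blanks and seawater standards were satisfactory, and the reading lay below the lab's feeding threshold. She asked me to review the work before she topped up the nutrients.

Accept the reading and feed the tank as planned. The measurement concerns dissolved nitrate, which travels through these filters with the water, and the blanks and standards cover the routine assay checks.

Spun-bonded media do hold back many 1 µm cells, even at a 20 µm rating. Had she been counting or harvesting cells downstream, she would have needed to measure their recovery and consider a coarser cartridge. Her assay deliberately removes the cells anyway, so catching some of them early costs her nothing.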